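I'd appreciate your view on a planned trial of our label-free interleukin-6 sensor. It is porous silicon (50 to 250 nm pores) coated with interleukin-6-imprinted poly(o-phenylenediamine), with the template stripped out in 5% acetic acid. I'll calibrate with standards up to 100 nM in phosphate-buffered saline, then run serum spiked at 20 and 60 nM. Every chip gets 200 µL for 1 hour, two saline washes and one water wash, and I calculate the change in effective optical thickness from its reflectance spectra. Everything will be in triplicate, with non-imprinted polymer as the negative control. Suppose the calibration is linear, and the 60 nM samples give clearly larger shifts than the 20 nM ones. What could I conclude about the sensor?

You could conclude that the sensor responds to interleukin-6 in a concentration-dependent way, linearly over your tested range in saline, and can distinguish 20 from 60 nM in serum. If the non-imprinted chips respond much less, you could also attribute that response to imprinting.

The natural worry is serum protein, which vastly outweighs your analyte and will add optical thickness wherever it remains in the pores. However, provided both spikes are made in the same serum, they share that background and receive identical incubations and washes. Fouling could add an offset or reduce sensitivity, but it would not explain a reproducibly larger shift at 60 nM. The added interleukin-6 is what differs between them.

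Your planned data will also show how well the calibration transfers. Divide the difference between the two serum shifts by 40 nM and compare it with the saline slope. Similar slopes would mean that serum has little effect on sensitivity. If both samples also read back near their nominal concentrations, you have evidence of accurate measurement in that serum. Otherwise, use standards prepared in serum.

The claim applies to the concentrations tested. Your spikes are roughly 0.4 and 1.3 µg/mL, whereas healthy serum contains a few pg/mL, so this would be a sound proof of concept for label-free detection in spiked serum at nanomolar levels.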